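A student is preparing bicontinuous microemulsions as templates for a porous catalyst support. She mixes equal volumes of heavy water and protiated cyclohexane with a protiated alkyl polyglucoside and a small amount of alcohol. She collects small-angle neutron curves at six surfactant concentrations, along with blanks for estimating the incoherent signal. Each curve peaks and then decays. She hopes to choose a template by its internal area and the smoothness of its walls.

Question 1. Why is a good fit to I = Kq⁻⁴exp(−q²t²) insufficient here?

Answer. The equation assumes one blurred step between oil and water. Bulky hydrated sugar heads probably create a third scattering level, whose q⁻² contribution offsets the damping. The fit can look excellent while roughness t comes out too low and area S/V too high. This explanation remains untested, and she would need contrast variation to examine it.

Question 2. How should she analyse the curves?

Answer. She should take these steps.

1. Fit each peak separately with the Teubner–Strey model for period d and correlation length ξ. Multiple scattering can lower ξ in strong scatterers.
2. Constrain the background using the blanks, because a floating value can absorb excess signal. Subtract it and fit K and t provisionally.
3. Plot q⁴exp(q²t²)I against q and look for a plateau beyond the peak. This is the decisive test. A shoulder or rise surviving plausible changes in background and t means the model fails, and she must not crop it away.
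4. Evaluate Q = ∫q²I dq identically for all samples. Calculate S/V = πφ(1−φ)K/Q, with φ = 0.5 as the oil fraction of oil plus water.
5. Calculate a = (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry gives about 6–7, so substantially higher values suggest inflated area. Agreement with K/(2πΔρ²) offers no protection, since that estimate also uses K.
6. Plot log d against log S/V, expecting a slope of −1. Leave samples with pronounced shoulders out of this fit.

Question 3. What can she report?

Answer. Her most dependable results are d and ξ. Where there is a plateau, she should call S/V and t apparent, and she should not read small t as smooth walls. Elsewhere she should withhold t and either omit S/V or flag it as probably too high. She may add S/V ≈ 14φ(1−φ)/d, identified as model-dependent.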